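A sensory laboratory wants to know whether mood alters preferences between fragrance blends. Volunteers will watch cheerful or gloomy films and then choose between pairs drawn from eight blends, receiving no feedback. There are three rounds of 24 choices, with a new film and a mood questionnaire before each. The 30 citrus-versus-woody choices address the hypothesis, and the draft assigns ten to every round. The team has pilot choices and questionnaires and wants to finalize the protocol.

**1. Which trials should be moved into the first round, and why?**

Move the citrus-versus-woody trials there. If four fillers are needed to disguise the purpose, run 20 critical trials in round one and the other ten at the start of round two. Another film can restore reported mood without restoring its pull on choices, so an even split may sacrifice a third to a half of the effect. Secondary pairs go afterward, although their mood effects will probably be understated.

**2. How can the team compare schedules and decide whether the ten overflow trials help?**

Calculate the relative pooled effect, R = Σ w_b × λ^(b−1), with w_b the share of critical trials in round b and λ the fraction retained per round. Assuming λ = 0.45, the draft gives 0.55 and the revision gives 0.82. Recruitment scales roughly as 1/R², so these need about 3.3 and 1.5 times the sample for an undiluted effect. Repeat with a milder value, such as 0.7.

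Next, compute R/√(τ² + p(1−p)/n) with and without the overflow, and take the higher score. Here n counts critical trials, p is the pilot's mean choice proportion, and τ² is the variance of true proportions within groups.

**3. How should the team test the effect and check whether it lasted?**

They should preregister the round-one group difference as primary. If the overflow stays, they should counterbalance pairs across rounds and fit a mixed-effects logistic regression with group, round and their interaction. Coding round one as zero makes the group term the initial effect. Any computational model should scale mood by λ^(b−1) and be compared with λ = 1.

Questionnaires cannot show that the behavioral effect lasted. Support for the decline is limited, and fragrances may behave differently, so the team should plot choice differences across and within rounds. A stable pilot effect would justify the even split.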